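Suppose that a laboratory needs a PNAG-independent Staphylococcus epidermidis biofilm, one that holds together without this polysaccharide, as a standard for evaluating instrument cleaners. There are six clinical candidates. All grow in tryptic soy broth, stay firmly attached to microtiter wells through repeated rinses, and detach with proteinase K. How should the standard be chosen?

Loss during washing, the usual worry, is ruled out by the candidates' firm attachment. The difficulty lies in selecting for a negative result. Such a screen collects both the samples that don't need a component and those in which the treatment fails to disable it.

Periodate, the conventional choice, can leave PNAG-dependent biofilms standing, probably because it oxidises the sugars without fragmenting the polymer. A matrix needing both PNAG and protein could thus become the "PNAG-independent" standard and distort every later comparison of cleaners.

Periodate resistance therefore cannot qualify a candidate, even with protease sensitivity and a successful positive control. Expose each washed biofilm to dispersin B, which cleaves PNAG, at 20 µg/ml for 30 minutes at 30°C, including buffer controls and a known PNAG-dependent strain. Periodate fails in some laboratories and not others, so check it in adjacent wells. Choose a candidate that withstands dispersin B, detaches with proteinase K, and is negative on an anti-PNAG dot blot.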